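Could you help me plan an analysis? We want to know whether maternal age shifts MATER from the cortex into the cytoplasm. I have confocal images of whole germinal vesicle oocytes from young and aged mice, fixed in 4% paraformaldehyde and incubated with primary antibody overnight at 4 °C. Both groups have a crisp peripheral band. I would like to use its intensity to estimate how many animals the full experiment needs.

Repeat the pilot before calculating animal numbers. After paraformaldehyde, overnight incubation can give lattice proteins such as MATER a false cortical band, as can a night in buffer alone. Fix fresh oocytes, permeabilize, wash, and immediately apply primary for one hour at room temperature. Finish that day, and base your calculation on these cells' cortex-to-interior intensity ratios, expecting about one in young controls. The evidence is limited and labs disagree, so also hold some cells overnight before staining. If their ratio rises, waiting is creating the band.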